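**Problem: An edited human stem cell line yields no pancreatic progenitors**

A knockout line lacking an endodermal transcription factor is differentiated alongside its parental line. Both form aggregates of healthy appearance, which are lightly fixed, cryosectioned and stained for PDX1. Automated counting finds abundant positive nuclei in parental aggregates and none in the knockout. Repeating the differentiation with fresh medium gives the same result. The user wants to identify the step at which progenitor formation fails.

**How this arises.** Software counts a nucleus only when its signal exceeds a threshold. A zero can therefore come from missing cells or from cells that each contain less PDX1. The second is a real possibility if the deleted factor helps activate PDX1. Parental aggregates cannot settle the matter, because they test detection only at normal protein levels.

**What to do.** The essential step is to tune the stain on knockout material.

1. Cut adjacent 10–12 µm knockout sections, choosing a day when independent evidence suggests that some progenitors are present. Rehydrate in PBS.
2. Assign sections to citrate alone, acetone alone, or citrate followed by acetone. Prepare a no-primary control for each.
3. For citrate, heat at pH 6 and 95°C for 15 minutes, then cool for 20 minutes.
4. For acetone, immerse at −20°C for 10 minutes, then air-dry for 10 minutes.
5. Block at room temperature in 5% horse serum with 0.5% Triton for 1–3 hours.
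6. Incubate with primary antibody overnight at 4°C. Wash, add secondary for 45–60 minutes at room temperature, wash again and counterstain nuclei.
7. Select the condition that best separates specific knockout signal from background, and process both lines that way.
8. Normalize counts to tissue area. Record brightness as a separate result, comparing only identically processed sections.
9. Check other progenitor and differentiation markers, since cells may have changed state or lost only PDX1.

**Cautions.** The case for acetone rests on limited, qualitative experience with PAX7 in fetal mouse muscle. It may not help PDX1, and it can harm epitopes and fluorescent reporters, so let step 7 decide.

**If the count stays at zero.** Unless you have shown that the protocol detects knockout progenitors at some stage, and independent markers support their loss, report "no PDX1-positive cells were detected under these conditions."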